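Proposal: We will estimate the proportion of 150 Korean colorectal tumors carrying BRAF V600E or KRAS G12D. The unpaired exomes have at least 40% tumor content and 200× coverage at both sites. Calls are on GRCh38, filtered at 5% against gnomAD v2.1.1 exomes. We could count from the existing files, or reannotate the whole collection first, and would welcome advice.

Review: Missed calls from dilution by normal cells would be the usual objection, but this purity and depth are ample for clonal mutations.

I also paused over the reliance on one older exclusion list. Whatever such a list omits stays in the data, so common inherited alleles can survive in tumor exomes and be mistaken for recurrent mutations. Your files very likely contain some.

To mislead you, however, those survivors must be eligible for counting. You are counting two specified changes, both established somatic drivers, and neither approaches 5% in any release. Leftover polymorphisms alter neither the number of carriers nor the denominator of 150.

Use the existing files, and report each proportion with its confidence interval.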